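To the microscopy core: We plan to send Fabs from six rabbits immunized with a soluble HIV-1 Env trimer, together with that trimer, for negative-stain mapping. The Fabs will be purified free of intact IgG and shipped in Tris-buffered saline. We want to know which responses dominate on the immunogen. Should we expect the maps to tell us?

Reply: Cross-linking by undigested antibody is the usual concern, but your purification takes care of it.

We also pause whenever a mixture is to be read on one probe, since lesser binders can vanish, probably behind stronger ones. On matched Env this can hide gp41 antibodies, so a full inventory calls for adding a related trimer and merging the findings. To mislead you, though, the omission would have to involve responses you care about, and you have asked only for those that dominate on the immunogen.

Expect the maps to show those, quite likely including the base. We will use your trimer alone, at 15 µg with 0.5–1 mg Fab overnight, and report each rabbit's dominant sites.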